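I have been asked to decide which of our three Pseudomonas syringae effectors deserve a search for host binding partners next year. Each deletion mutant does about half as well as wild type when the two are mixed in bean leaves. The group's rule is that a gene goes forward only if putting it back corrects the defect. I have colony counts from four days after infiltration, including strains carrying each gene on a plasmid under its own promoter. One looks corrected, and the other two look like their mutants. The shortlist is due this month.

I can't drop two genes on these counts. Plasmid rescue of a subtle defect can lag far behind the defect itself, even with the native promoter. It can be absent at day 4, absent or partial at day 7, and apparently complete at day 14. I'll mark both as unresolved and ask for time to sample well into the population plateau.

First I'll use a wild-type growth curve to place harvests in rapid growth, the early plateau and the late, symptomatic plateau. For bean infiltrated at 5 × 10⁴ CFU/ml, that means days 4, 7 and 14. I'm fixing day 14 as the primary endpoint now and sowing accordingly.

I'll keep the native promoters, since strong expression can itself impair growth. Each mutant and each complemented strain will compete separately against wild type at 1:1, with at least three replicates per harvest in each of three experiments. I'll include an empty-vector control and check plasmid retention.

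For each sample, the competitive index is CI = (test/wild type in the leaf) ÷ (test/wild type in the inoculum). Working with log CI, I'll compare the complemented strain with its mutant and with zero, which is a CI of 1. No significant gain over the mutant means no detectable rescue. A gain with CI still below 1 means partial rescue. A gain with CI indistinguishable from 1 is consistent with full rescue, though I need confidence intervals to judge the noise. The mutant must still be attenuated that day.

If rescue remains absent, I'll compete wild type carrying the construct against plain wild type in leaves and rich medium. A leaf-only cost suggests an infection-specific effect, while a cost in medium suggests general burden. Independent deletions and a single chromosomal copy would come next.

The evidence for this timing is narrow and the cause is untested, so each gene needs its own time course before I strike it off.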